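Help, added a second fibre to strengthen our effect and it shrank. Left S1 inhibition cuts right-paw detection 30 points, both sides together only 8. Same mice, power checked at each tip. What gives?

My best bet is that much of the 30 points reflects an imbalance between hemispheres. Silencing left S1 can bias the mouse against reporting the right paw, and silencing both can restore the balance, so 8 may be nearer the true sensory cost. This doesn't hold in every task, so check it in yours.

Interleave left, right, bilateral and no-laser trials with both cords attached. Imbalance predicts that right-only inhibition raises right-paw reports, including on catch trials. Compare d-prime and criterion as well as hits. If the bias cancels on bilateral trials, use their d-prime loss to estimate the sensory cost.

Alternatively, doubling the light may cue licking and hide the deficit. That predicts more false alarms on bilateral trials, even in opsin-free mice, and calls for shielding and a masking light.

If left-only no longer gives 30 points in those sessions, suspect compensation over time or damage from adding the fibre, and check the histology.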